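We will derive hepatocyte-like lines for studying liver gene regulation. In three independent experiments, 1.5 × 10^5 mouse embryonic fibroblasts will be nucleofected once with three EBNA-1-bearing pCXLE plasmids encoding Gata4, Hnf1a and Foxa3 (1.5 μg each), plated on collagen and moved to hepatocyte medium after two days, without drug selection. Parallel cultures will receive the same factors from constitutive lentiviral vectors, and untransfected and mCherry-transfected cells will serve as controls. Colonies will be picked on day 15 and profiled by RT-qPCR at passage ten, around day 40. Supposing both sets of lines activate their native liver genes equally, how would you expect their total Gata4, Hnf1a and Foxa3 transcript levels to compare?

Let's follow the templates, because our total qPCR signal adds transcripts from the native genes to those from any surviving transgene. We have assumed equal native contributions. Lentiviral copies integrate and pass to every daughter cell, so they should still be present on day 40. Some may be silenced, but silencing would have to be nearly complete to erase their contribution.

Of the plasmid we deliver, some is degraded and some reaches the nucleus and drives conversion. Could it persist as an episome? EBNA-1 helps retain plasmids, but oriP replicates poorly in mouse cells, and we apply no drug selection. Colony growth plus ten passages gives us roughly twenty or more doublings, or about a millionfold dilution of unreplicated DNA. Even thousands of starting copies would be left behind, and their early transcripts would have decayed long before harvest.

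The other route is into a chromosome. Integration is rare per transfected cell, although picking converted colonies could enrich for it if sustained expression helps them grow. We could therefore recover some integrants. To erase the difference between the groups, however, most lines would need intact copies of all three cassettes, expressed about as strongly as the proviruses. Fragments, silenced arrays or a single retained factor would not do that, so exceptions in individual clones are more likely than equality across the set.

Finally, we turn RNA into a number. Primers within the shared coding sequence will count both sources, whereas primers in native untranslated regions would miss the transgenes. DNase treatment keeps vector DNA from being counted as message.

We should expect higher total Gata4, Hnf1a and Foxa3 in the lentiviral lines, with the plasmid-derived lines near the endogenous level. The size of the gap will depend on proviral copy number and promoter activity. Before calling any particular line transgene-free, we would check it by genomic PCR for each cassette.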